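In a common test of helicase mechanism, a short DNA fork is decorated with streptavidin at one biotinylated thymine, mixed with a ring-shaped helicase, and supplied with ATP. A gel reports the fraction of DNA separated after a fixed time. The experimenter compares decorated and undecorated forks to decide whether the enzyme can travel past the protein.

Follow one molecule toward the product band. It must acquire a helicase, and that helicase must reach the end. Hence yield equals loading probability times completion probability, and halving either factor produces the same band.

An obstacle present from the outset can affect both. One introduced after loading can affect essentially only completion. The order follows directly: assemble helicase on bare forks with ATPγS, saturate with the obstacle, then start with ATP and excess biotin. Include obstacle-first and obstacle-free tubes. Inhibition unique to the obstacle-first tube points to loading, probably through crowding, though this is indirect evidence and needs checking for each enzyme and geometry.

Completion itself has two routes, passing the protein or finding it gone. To measure the first, suppress the second. Streptavidin slips off standard biotin-dT in paired DNA while persisting on unpaired DNA, so use traptavidin or a PEG4 tether. Verify retention on the duplex with free biotin and no helicase, matching reaction time and temperature. Finally, label the modified strand, because true passage releases it with protein attached.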